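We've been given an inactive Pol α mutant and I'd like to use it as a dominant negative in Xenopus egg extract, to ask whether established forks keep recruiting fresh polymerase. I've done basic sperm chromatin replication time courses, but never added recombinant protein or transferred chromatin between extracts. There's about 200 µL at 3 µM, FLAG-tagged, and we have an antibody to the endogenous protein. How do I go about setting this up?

First establish that the mutant inhibits, then challenge established forks.

1. Estimate endogenous Pol α by blotting against your mutant. Adding 10% volume gives only 300 nM, so you may need to concentrate it or immunodeplete the recipient extract.
2. Add 30, 100 and 300 nM before sperm in 10 µL reactions, measuring labelled nucleotide incorporation against matched buffer and ideally wild type.
3. Isolate early S phase chromatin gently through sucrose, using cut tips.
4. Transfer into extract containing mutant or buffer, label, geminin and p27 to block new initiation. Sample over 5 to 40 minutes for alkaline gels and chromatin FLAG blots.

Inhibition plus FLAG loading supports continued recruitment, although leading strands may keep incorporating. Practise the transfer without mutant first, and avoid synchronizing with aphidicolin, which hyperloads Pol α.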